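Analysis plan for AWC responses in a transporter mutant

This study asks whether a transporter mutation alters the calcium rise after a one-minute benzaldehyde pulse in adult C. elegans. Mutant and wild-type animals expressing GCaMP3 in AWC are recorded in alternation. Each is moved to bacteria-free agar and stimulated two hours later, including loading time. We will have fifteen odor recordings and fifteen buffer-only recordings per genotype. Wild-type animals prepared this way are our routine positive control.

We will use a conventional comparison of peak responses. Feeding history would undermine it if animals came straight from a lawn, because the wild-type average could then be near zero, leaving no response for a mutation to reduce. Here both genotypes spend the same two hours without food, so that concern does not apply.

We will calculate ΔF/F₀ = (F − F₀)/F₀, with F₀ defined as mean fluorescence in a fixed baseline window. Each animal will contribute one peak from a prespecified window after odor removal. We will plot all peaks and report the difference between genotype means with a 95% confidence interval. Buffer-only recordings will be scored identically to show what noise and spontaneous transients contribute.

Because laboratories disagree about how strongly feeding affects AWC, the analyst should confirm that wild-type odor responses exceed the buffer controls in these sessions. A smaller mutant peak will then be reported as a reduced odor-removal response in food-deprived adults. We will make no claim about fed animals.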